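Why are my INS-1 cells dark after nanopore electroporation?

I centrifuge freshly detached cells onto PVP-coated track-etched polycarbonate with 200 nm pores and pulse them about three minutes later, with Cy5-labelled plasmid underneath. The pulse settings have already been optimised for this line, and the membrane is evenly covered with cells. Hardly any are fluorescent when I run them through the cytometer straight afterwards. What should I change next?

Change the surface. Spinning brings cells to the pores, but a tight seal probably also needs rapid adhesion, which PVP supports poorly. Deposit about 12 nm of alumina on the membrane by atomic layer deposition at 90 °C, and expect dramatically better uptake. Bare polycarbonate is no remedy, and fibronectin is unlikely to help this quickly. The evidence covers only INS-1 cells and the sealing explanation is inferred, so run alumina beside your present membrane with the same pulses and three-minute wait, and measure the label immediately.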